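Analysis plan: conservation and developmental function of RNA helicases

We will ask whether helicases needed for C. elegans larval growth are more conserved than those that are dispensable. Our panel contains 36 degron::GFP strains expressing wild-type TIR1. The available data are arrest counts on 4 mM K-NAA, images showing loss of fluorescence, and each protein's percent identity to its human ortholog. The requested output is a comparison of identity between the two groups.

Before assigning groups, we will retest every strain with a negative or weak result on 4 mM IAA. A target can cause arrest with one auxin and none with the other, and images of GFP loss cannot identify such targets. Using the existing labels could therefore place required helicases in the dispensable group and distort the conservation comparison.

Retests will include matched ethanol, 4 mM K-NAA, and plain plates, with the TIR1-only parent in every condition. We will stage at least 100 synchronized worms per condition daily for four days, inspect adult gonads, and assess GFP across tissues after at least two hours.

Helicases will be labeled "required" when either auxin gives reproducible arrest with healthy controls. The label "no requirement detected" will demand normal development and confirmed depletion on both. Other defects and inconclusive cases will be listed separately.

We will then compare percent identity between the two groups with a Mann–Whitney test. Because the frequency of disagreement between auxins is unknown, we will also report how many labels changed.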